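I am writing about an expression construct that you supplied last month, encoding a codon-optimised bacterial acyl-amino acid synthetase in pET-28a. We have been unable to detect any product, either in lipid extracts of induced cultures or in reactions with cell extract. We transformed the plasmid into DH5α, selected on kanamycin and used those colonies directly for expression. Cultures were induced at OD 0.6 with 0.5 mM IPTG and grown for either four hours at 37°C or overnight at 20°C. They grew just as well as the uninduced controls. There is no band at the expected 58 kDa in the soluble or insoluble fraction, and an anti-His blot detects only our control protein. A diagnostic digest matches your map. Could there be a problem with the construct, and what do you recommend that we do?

The construct is very probably fine, and the problem is the host strain. Expression from pET-28a requires T7 RNA polymerase, which DH5α lacks, so adding IPTG cannot switch on your gene. This explains the missing band, the negative blot, the unaffected growth and the absence of product.

Please keep DH5α for maintaining the plasmid, and express it as follows:

- Transform miniprep DNA into BL21(DE3) and select on 50 µg/mL kanamycin. Check that the strain is labelled DE3, because plain BL21 also lacks the polymerase.
- Grow a starter from a fresh colony with kanamycin and 0.5% glucose to limit leaky expression, then dilute it 1:100 into LB with kanamycin.
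- At OD 0.6, induce with 0.1 to 0.5 mM IPTG. Compare three hours at 37°C with overnight at 18 to 20°C, which is more likely to give active enzyme.
- Run total, soluble and insoluble fractions on a gel and repeat the anti-His blot, alongside uninduced and empty vector controls. You should see an induced band near 58 kDa.

If the protein is mostly insoluble, try 16°C and 0.05 mM IPTG. If transformants are scarce or grow poorly before induction, BL21(DE3)pLysS gives tighter control, while C41(DE3) often tolerates troublesome proteins better. A strain optimised for rare codons should be unnecessary.

Once you have soluble protein, repeat the product analysis on both the cells and the medium, since acyl amino acids can be released. Run extract reactions even if the cultures are blank, as an active GH3-like synthetase can make nothing detectable in living cells. A reasonable start is 5 mM ATP, 10 mM magnesium chloride, 5 mM amino acid and 0.1 to 10 mM fatty acid dispersed in Triton X-100 at pH 8. Try palmitate alongside any expected hydroxy acid, which may give a much weaker signal. Analyse by LC-MS if you can, because ninhydrin misses products without a free amine.

Should there still be no band in a DE3 strain, sequence the plasmid, as a digest cannot reveal a small mutation or frameshift, and send us the result with your blot so that we can check it against the design.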